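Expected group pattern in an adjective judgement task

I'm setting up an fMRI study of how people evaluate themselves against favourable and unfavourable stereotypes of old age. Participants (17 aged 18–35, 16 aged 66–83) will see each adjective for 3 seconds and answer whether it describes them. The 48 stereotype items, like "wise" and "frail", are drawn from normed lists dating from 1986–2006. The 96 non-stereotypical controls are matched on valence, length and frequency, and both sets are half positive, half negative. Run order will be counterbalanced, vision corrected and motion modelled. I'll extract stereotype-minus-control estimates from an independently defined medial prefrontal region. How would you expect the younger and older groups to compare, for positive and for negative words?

Medial prefrontal cortex responds during self-judgement, and tends to respond more when a trait feels personally relevant. Both of your word sets involve the same judgement and are matched on valence, so the subtraction should mainly reflect the extra relevance of age-related content. People also tend to accept flattering traits and distance themselves from unflattering ones.

The age of the norms would matter if many words had lost their association with old age, or held it for only one group. But stereotypes such as "wise" and "frail" change slowly and are learned early, so a few dated items among 48 should only slightly dilute the contrast.

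I would therefore expect a larger stereotype-minus-control estimate in older adults for positive words, with younger adults nearer zero. For negative words, I would expect a smaller, less consistent group difference, since healthy older volunteers often reject "frail" just as younger ones do. With 16 and 17 participants, only large differences, roughly one standard deviation, will be reliably detected, so that interaction may not reach significance.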